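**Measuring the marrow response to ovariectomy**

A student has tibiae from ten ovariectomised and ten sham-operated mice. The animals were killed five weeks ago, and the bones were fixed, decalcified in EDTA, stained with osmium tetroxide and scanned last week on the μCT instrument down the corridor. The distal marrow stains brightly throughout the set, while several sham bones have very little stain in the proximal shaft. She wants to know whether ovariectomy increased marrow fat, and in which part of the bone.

The standard analysis suits these bones. Weak proximal staining can mislead when tibiae have been stored for years and flown, because the proximal cortex may rupture and release marrow while distal fat looks normal. Proximal and total results must then come from intact bones only. The link with such handling rests on limited evidence, but this student's bones were processed promptly and scanned on site, so it gives her no reason to expect marrow loss. Proximal fat is often naturally scarce in control mice.

She should proceed as follows.

1. Record the processing dates and staining batch, and code the scans so that the groups are hidden.
2. Scroll through each scan to locate the growth plate and the tibia-fibula junction. This ordinary pass also shows that the wall is continuous. Narrow vascular canals are normal anatomy.
3. Outline the marrow cavity and interpolate the contours. The proximal region runs from the growth plate to the junction, and the distal region lies below the junction.
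4. Choose one osmium threshold and apply it within the cavity of every bone.
5. Multiply the number of voxels above threshold by the voxel volume to obtain fat volume. Calculate fat percentage as 100 × fat volume / marrow volume.
6. For the whole bone, add the two fat volumes and the two marrow volumes before calculating the percentage.
7. Uncode the scans and compare ovariectomised with sham mice for proximal, distal and total fat, treating each mouse as one observation. Report each difference with its confidence interval and sample size.

All twenty mice belong in the analysis. The faintly stained sham bones should be read as having little proximal fat. Discarding them would raise the control mean and understate any increase caused by ovariectomy.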